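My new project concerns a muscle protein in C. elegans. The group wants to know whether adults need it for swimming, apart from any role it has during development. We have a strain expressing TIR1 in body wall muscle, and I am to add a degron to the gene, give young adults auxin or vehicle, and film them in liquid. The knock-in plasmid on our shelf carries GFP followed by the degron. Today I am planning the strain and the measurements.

A quick experiment with the shelf plasmid could report that adults do not need this protein when they actually do. The GFP fusion might weaken it enough to spoil swimming before any auxin is added. I would watch the green signal vanish, see equally poor swimming in both groups, and take that for a clean negative. A response in a less demanding assay, such as crawling, would not rule this out.

My question needs no live imaging of the protein, so I will leave GFP out. The insertion will be a linker, a minimal degron and an HA epitope, and the rest of the work follows from that.

First, I will enrich for edited animals with a separately expressed selection marker, single them onto plates, and genotype their descendants to establish homozygous lines. Next, I will collect adults at intervals after adding auxin and blot for HA to find out how long depletion takes.

Then I will film four age-matched groups together: the TIR1 parent and the tagged strain, each with auxin and with vehicle. I will use the final swimming conditions and at least three biological replicates. I will count the fraction that swim as well as their stroke rate, because measuring only active swimmers could hide the defect.

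Calling the untreated parent's value P, the tagged vehicle value V and the tagged auxin value I, I get the cost of tagging from 1 − V/P and the effect of depletion from 1 − I/V. The first should be close to zero, and auxin should leave the parent unchanged.

Should the tagged worms swim badly with or without auxin, the question remains open, and I will try the other terminus or an independent perturbation. Many proteins tolerate GFP, and the case against bulky tags rests on little direct evidence, so even my small insertion has to pass this test.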